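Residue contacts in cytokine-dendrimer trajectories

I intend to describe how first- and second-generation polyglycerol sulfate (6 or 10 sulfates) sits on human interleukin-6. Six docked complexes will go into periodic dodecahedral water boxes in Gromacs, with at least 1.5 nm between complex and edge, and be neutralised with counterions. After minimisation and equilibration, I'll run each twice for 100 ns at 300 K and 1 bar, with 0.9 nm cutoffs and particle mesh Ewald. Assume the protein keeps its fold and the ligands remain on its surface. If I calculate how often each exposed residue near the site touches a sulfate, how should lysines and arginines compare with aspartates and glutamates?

Lysines and arginines should touch sulfates far more often than aspartates and glutamates. Each sulfate carries a negative charge, so it forms salt bridges with ammonium and guanidinium groups and is repelled by carboxylates. Arginine may give especially persistent contacts because it can donate two hydrogen bonds to one sulfate.

The main question is whether 100 ns runs merely preserve the contacts that docking supplied. That would require side chains and ligand arms to stay stuck throughout, but exposed side chains and flexible glycerol branches typically rearrange over picoseconds to nanoseconds. Unfavourable contacts have ample time to break, and you are pooling twelve runs from six starting complexes. Long-lived salt bridges may leave the order of individual basic residues uncertain, but that will not reverse the difference between the two classes.

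For both generations, therefore, expect well-placed lysines and arginines to contact a sulfate for a large share of the frames. Aspartates and glutamates should score low, with occasional contacts where they neighbour a basic residue or share a sodium ion with a sulfate.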